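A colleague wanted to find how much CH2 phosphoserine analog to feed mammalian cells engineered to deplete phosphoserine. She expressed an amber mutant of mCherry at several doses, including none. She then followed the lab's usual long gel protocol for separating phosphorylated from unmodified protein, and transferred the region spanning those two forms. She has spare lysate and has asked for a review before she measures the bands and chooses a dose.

This blot could miss the product, so she should repeat it before choosing. Her approach would make sense if the analog's higher second pKa placed it between serine and phosphoserine. On Phos-tag gels, however, it can lag far behind both, outside the region she transferred. A long run can also spread its signal and make incorporation look too low.

She should load the spare lysates alongside serine, phosphoserine and analog mCherry standards made in E. coli. An 8% Phos-tag gel at 25 mA for roughly 100–120 minutes is a reasonable first try, to be shortened if the analog smears. Overlap of the other two standards is acceptable. These lanes also test the expected order, which is not established across proteins.

After transferring all of the resolving gel, she should find the high band that matches the analog standard and is missing at zero dose. Its intensity divided by the sum of both bands gives incorporation, which may be only about half even at high doses. The bands should merge on plain SDS-PAGE, and tandem mass spectrometry should confirm the residue.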